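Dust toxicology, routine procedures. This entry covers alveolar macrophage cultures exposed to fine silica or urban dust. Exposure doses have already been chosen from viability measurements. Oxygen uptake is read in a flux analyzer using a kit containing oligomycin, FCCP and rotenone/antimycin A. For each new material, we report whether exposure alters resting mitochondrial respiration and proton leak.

The usual practice is to give every well all three injections and subtract its final reading, which fails if the injections themselves raise the background. In macrophages carrying many mycobacteria, FCCP and then rotenone/antimycin A can lift that reading beyond baseline, producing negative results. Whether dust does this is uncertain, so pilot each material.

1. Plate twelve wells per exposure, unexposed cells included, so that each can be halved with enough replicates.
2. Load solvent into the FCCP port for half, keeping all timings. These wells reveal the background without uncoupling.
3. Check that normalized traces match until that port fires, because an earlier difference would confound the comparison.
4. Compare rates after rotenone/antimycin A. Agreement permits the kit's calculation. A higher rate with FCCP signals bias, even when results stay positive.
5. If there is bias, average the solvent wells' final minima for each exposure separately, since dust itself may shift the background.
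6. Deduct that figure from the last baseline rate for resting respiration, and from the oligomycin minimum for leak. Investigate any leak below zero or above resting respiration, as neither is plausible.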